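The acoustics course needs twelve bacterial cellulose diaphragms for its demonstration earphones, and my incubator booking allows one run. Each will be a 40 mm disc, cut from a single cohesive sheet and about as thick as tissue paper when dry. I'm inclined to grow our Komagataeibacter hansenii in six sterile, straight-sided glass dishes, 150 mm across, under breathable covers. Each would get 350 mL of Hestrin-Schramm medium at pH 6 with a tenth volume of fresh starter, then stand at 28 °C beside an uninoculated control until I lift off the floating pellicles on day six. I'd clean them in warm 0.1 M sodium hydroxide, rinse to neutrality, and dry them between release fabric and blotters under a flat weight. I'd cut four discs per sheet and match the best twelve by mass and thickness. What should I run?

Each dish gives me about 177 cm² of surface over roughly 2 cm of medium, which is a comfortable geometry for static growth. If I assume 0.5 to 2 g of dry cellulose per litre by day six, the sheets will come out at around 10 to 40 g/m². The yield is a guess, but that range runs from fine to heavy tissue, so I have no reason to change the volume or harvest day. Four 40 mm discs need a circle just under 100 mm across, leaving room to avoid the rim, and a pellicle dried under weight should shrink mostly in thickness.

A floating film is not necessarily cellulose. Yeast carried in with the starter could form one while the uninoculated dish stayed clear. Such a film would break up on lifting or in warm alkali, though, so a sheet that stays tough through cleaning is almost certainly what I want. Cells that have stopped making cellulose could also cloud the medium and leave little pellicle, but they are mainly favoured by shaking and repeated passage. A fresh starter in still dishes makes that a small risk.

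Matching could mislead me if trapped cells or medium contributed much of the mass. Pellicles this thin should clean readily, and rinsing to neutrality removes the alkali along with the soluble residue. Discs of equal mass could still differ in density, but measuring thickness will reveal that. Any remaining stiffness differences are unlikely to matter in demonstration earphones. Sticking and curling are already dealt with by the fabric, blotters and weight.

I'll run it as written. Six sheets give me twenty-four discs, so I could lose two dishes and still choose twelve from sixteen.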